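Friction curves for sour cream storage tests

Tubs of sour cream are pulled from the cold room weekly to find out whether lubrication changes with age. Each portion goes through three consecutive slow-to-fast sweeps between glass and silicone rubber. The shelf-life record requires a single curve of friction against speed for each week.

1. Take a new portion for each replicate and skip pre-sliding, which may break the emulsion and deposit slippery fat.
2. Record the mean of the first sweeps as that week's curve. Later sweeps can read low by differing amounts, distorting the storage trend.
3. Keep separate means for the second and third sweeps, because their departure from the first indicates how well the cream withstands shear.
4. Compare droplets under a microscope before and after a run, since the fat film is only inferred, largely from model spreads.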